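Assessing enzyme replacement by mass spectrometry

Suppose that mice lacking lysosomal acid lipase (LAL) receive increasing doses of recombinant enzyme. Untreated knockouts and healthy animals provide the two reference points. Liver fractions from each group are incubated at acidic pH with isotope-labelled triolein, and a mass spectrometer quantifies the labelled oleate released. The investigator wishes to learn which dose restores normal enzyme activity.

Restoration can be measured only if the reference groups differ, and that depends heavily on what coats the substrate. Phosphatidylcholine, the customary emulsifier, has no net charge and supports LAL poorly. Other hepatic acid lipases work without negative charge, so untreated knockouts may appear about as active as healthy animals. A mass spectrometer cannot resolve this, because oleate is identical whichever enzyme releases it.

The remedy is to include anionic phospholipids. A suitable mixture is 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol at a 3:1 molar ratio and, optionally, 17 µM bis(monoacylglycero)phosphate. Each fraction is assayed with vehicle and with 20 µM of the LAL inhibitor Lalistat 2. The difference estimates LAL activity and is plotted against dose, with the healthy mean as the target. Resistant activity is reported separately in absolute units.

How completely phosphatidylcholine hides the deficiency is not well established across models and diets. Investigators should therefore first test both reference groups on both emulsions. Thereafter, phosphatidylcholine alone belongs in experiments aimed at the other lipases.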